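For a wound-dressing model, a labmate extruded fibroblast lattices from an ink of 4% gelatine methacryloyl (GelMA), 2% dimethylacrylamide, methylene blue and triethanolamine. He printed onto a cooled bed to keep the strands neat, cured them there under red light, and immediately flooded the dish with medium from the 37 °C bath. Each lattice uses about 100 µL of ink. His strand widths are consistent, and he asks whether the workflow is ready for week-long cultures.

The flooding step needs changing first. Strands become solid while most of their dimethylacrylamide may still be free, and cells tolerate that monomer far better in the cold. Warm medium removes this protection before it removes the monomer, however briskly he works.

He should verify that the lattices cure at about 4 °C and leave them at that temperature for two ten-minute washes, each with about 6 mL of chilled medium. Thick junctions may need longer. The dish goes into the incubator only after a further medium replacement.

If he also extrudes at 4 °C, using 3% GelMA eases the pressure but slows curing. Either way, an acellular lattice should survive an hour at 37 °C, because cold gelatine can look cured. Time on the bed before illumination can increase stiffness, so he should equalise it across prints and test them mechanically.

Cold washing has not been validated on its own. Keeping some warm-rinsed lattices and assessing viability and spreading on days 0, 1 and 7 would let him check it.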